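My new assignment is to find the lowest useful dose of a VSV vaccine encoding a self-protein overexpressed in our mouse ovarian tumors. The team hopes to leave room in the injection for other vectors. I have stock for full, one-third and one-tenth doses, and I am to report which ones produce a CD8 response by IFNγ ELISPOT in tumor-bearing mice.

A quick day 10 readout could label a working dose inactive and set our minimum too high. Reduced doses can yield nothing detectable at that stage, yet turn positive by day 30, because responses to self can grow after the antiviral response should have crested.

So I'll judge each dose about 30 days after its final injection, against equally dosed irrelevant-antigen vector mice taken the same day. Early spleens will eliminate nothing. This pattern has little evidence behind it across models, so I'll plot both time points to see whether our antigen follows it.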